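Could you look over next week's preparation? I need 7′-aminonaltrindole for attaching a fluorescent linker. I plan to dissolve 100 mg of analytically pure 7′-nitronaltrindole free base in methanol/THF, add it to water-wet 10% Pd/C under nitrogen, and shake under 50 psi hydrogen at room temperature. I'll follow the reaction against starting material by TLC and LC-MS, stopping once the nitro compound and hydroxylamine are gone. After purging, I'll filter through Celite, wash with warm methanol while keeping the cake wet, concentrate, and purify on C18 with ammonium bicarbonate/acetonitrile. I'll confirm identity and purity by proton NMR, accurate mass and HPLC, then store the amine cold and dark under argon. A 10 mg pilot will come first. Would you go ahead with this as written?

An aromatic nitro group should reduce readily under these conditions, so the main question is whether something else could change and escape your analysis.

The cyclopropylmethyl group could in principle open, but an unactivated cyclopropane normally survives palladium at room temperature, and this substituent does not cleave as an N-benzyl would. Indole reduction generally needs acid or harsher conditions. The ether bridge deserves more thought, because its carbon adjoins the indole and is somewhat benzylic. However, the rigid framework, absence of acid and monitored endpoint all favor selective nitro reduction. Any of these ring openings or reductions would give an ion near m/z 432 instead of 430 and alter the NMR spectrum, so the pilot would expose them.

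The basic amine could slow the catalyst and let hydroxylamine accumulate, but you already follow that intermediate. Azo or azoxy dimers should separate on C18 and have distinctive masses. Methanol over palladium can generate traces of formaldehyde, but this should be minor at room temperature, and the resulting adducts or methylated products would be 12 or 14 mass units heavier. Air oxidation of the aminoindole is plausible, although purification followed by cold, dark storage under argon addresses it.

What your analyses could miss is inorganic residue, particularly ammonium salt that might compete for an activated linker. Ammonium bicarbonate is volatile, however, so ordinary thorough drying should remove it, and it avoids leaving acetate or trifluoroacetate in the product. Celite followed by chromatography should leave too little palladium to trouble a routine coupling. The warm wash limits losses on carbon, while purging and keeping the cake wet address ignition. A positional isomer would share the product's mass, but your starting material is pure and reduction cannot move the nitrogen.

I would go ahead as written, beginning with the 10 mg pilot. I am fairly confident you will obtain the intended amine, with modest handling loss as the main remaining risk.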